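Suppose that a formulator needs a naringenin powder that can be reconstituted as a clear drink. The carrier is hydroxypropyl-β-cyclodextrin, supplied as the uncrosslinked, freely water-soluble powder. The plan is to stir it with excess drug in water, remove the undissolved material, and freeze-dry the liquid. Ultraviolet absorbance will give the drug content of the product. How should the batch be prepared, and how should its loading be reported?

Aqueous complexation is the right preparation for this carrier. There is a related case in which it performs badly. When hydroxypropyl-β-cyclodextrin has been crosslinked into carbonate or citrate nanosponges, freeze-drying an aqueous supernatant gives only about a tenth of the naringenin loading obtained by soaking the polymer in an ethanolic drug solution and filtering.

Here, however, the cyclodextrin is uncrosslinked and dissolves. Water favours entry of the drug into its cavity, and the resulting complex stays in the liquid that is to be dried. There is no insoluble network to soak and collect on a filter. The usual procedure therefore applies.

1. Dissolve a weighed amount of cyclodextrin in water, and add enough naringenin that some solid remains throughout mixing.
2. Stir in a closed vessel at constant temperature, away from light. Assay small filtered samples at intervals, and continue until the dissolved drug concentration stops rising.
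3. Centrifuge or filter the mixture and keep the clear liquid. The solid being removed is surplus drug.
4. Freeze the liquid, freeze-dry it, and weigh the powder.
5. Dissolve a weighed portion completely in aqueous ethanol. Read its absorbance at 288 nm against naringenin standards in the same solvent, using a cyclodextrin solution as the blank and diluting into the calibrated range.
6. Convert the concentration to drug mass, allowing for volume and dilution. Subtract this from the dry sample mass to obtain the carrier mass.
7. Calculate percentage loading as 100 × drug mass / carrier mass, and state that denominator in the report.

The assay also gives the mass of drug per gram of finished powder, which is the figure needed for weighing out a serving. Prepare the batch in water as planned, and use that figure to portion the freeze-dried complex.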